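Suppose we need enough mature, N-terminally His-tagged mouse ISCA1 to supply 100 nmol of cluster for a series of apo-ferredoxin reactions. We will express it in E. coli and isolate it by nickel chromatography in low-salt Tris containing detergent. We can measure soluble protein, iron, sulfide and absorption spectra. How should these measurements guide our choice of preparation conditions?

Let the cells supply N nanomoles of monomer, of which a fraction s is recovered in solution with f clusters per dimer. The cluster recovered is then C = N × s × f/2. For [2Fe–2S], f equals the cluster iron per monomer, which sulfide should match. With f just below one, we need somewhat over 200 nmol of soluble monomer.

Excluding oxygen aims to protect f, but overlooks s. This ISCA1 can precipitate anaerobically, unlike ISCA2, while purification in air leaves f near one and the cluster transferable in anaerobic assays. Loading and transfer depend on the reporting lab, so we measure both.

Halving one pellet equalizes N. Purifying one half in air and one anaerobically, with other handling matched, therefore compares s × f.

However, C cannot show whether air changed the cluster's type or binding site, so spectra take priority. If only air yields protein, we confirm the cluster type independently. Otherwise, we choose anaerobic purification when the spectra differ and the larger C when they coincide.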